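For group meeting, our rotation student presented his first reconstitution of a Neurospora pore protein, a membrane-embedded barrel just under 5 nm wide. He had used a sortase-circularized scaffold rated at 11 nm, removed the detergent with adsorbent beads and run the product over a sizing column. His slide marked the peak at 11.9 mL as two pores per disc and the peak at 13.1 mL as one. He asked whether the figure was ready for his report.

Swap the labels, and mark them as tentative until the pores have been counted. Two barrels overfill a bilayer about 9 nm wide. With the circumference fixed, the second takes the place of lipid, so that disc can be more compact and trail the one-pore disc. It may even overlap a one-pore control built with a shorter scaffold. This behavior is not known to be general, so obtain cryo-EM class averages of each peak, and back them up with a calibrated gel, taking occupancy as twice the molar ratio of pore to scaffold.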